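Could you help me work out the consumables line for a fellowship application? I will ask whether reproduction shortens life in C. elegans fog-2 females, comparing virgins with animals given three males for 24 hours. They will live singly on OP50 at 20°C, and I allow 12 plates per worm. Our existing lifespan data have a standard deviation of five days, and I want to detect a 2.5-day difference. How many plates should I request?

Request about 4,700 plates, chiefly because only 40–45% of either group is likely to die of old age.

Virgins can lose over half their number to vulval rupture. Wandering up the wall, which people tend to budget for, takes only about one in a hundred. Your brief mating should largely prevent rupture, but it supplies enough sperm for reproduction to outlast reliable egg laying, so expect internal hatching in about half the mothers.

1. For 80% power at two-sided 5% significance, you need 16 × (5 / 2.5)² = 64 age-related deaths per group.
2. Dividing by 0.40 gives 160 virgins and 160 successfully mated females.
3. Provisionally allow for 30% of matings failing, a figure borrowed from hermaphrodites. That means setting up 160 / 0.70, or about 230.
4. Multiply 390 animals by 12 to get 4,680 plates.

Experience elsewhere is mixed, so also request funds for a pilot that runs until its last worm dies. Log the date and reason for each loss, and adjust the main order to those rates.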